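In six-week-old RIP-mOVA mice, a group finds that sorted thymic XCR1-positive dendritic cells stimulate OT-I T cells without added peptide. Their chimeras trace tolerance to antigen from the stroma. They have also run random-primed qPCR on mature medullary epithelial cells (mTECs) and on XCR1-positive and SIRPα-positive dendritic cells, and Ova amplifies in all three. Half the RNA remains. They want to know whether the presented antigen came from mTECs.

Transfer follows only if the presenting cells lack sense transcript, so start from what the signal contains.

1. A population holds S sense and A antisense copies. Random primers copy both, and both give the same amplicon. The signal thus reflects S + A, even with pure sorts and DNase treatment.
2. Only S encodes ovalbumin, and a sum cannot reveal it. Neither can chimeras or the promoter, which in RIP-OVAhi yields signal only in mature mTECs.
3. Two unknowns require two measurements. Reverse-transcribe one aliquot with the reverse primer, which binds sense RNA, and another with the forward primer, which binds antisense.
4. RNA can self-prime, so include enzyme without primer. Standard curves convert these three reactions into copy numbers R, F and B.
5. Then S ≈ R − B and A ≈ F − B. Report S and S/(S+A) per population, using tagged primers if B is substantial.

Presentation without detectable S supports transfer. Otherwise the source stays open. Antisense is only a plausible explanation here, so validate the result by in situ hybridization for sense RNA with cell markers.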